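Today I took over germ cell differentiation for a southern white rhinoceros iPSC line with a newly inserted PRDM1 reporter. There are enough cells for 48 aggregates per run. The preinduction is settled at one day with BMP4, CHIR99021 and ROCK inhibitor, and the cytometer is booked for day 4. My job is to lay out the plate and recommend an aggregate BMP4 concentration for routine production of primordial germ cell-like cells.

The natural first layout would cluster doses around 200 ng/ml and spare a couple of untreated wells to define background. But those wells would hardly be untreated after a day of BMP4 plus WNT activation. Some lines need no more added BMP4 after that, and do worse with it. Such a layout could both miss the optimum and gate it away.

So I will assign twelve wells each to 0, 15, 60 and 200 ng/ml, treating all four as possible recipes. I should not assume that a little beats none. Background will be set separately, with undifferentiated and reporter-free samples.

My recommendation will weigh the positive percentage alongside the number of positive cells per aggregate, calculated as fraction times live count. I also want to see SOX17, TFAP2C, POU5F1 and NANOS3 on, and SOX2 reduced, after sorting.

Too little is known to say whether a preference for zero follows the clone, the subspecies or reprogramming. This line may still want BMP4, and a second independent plate will check whichever answer I get.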